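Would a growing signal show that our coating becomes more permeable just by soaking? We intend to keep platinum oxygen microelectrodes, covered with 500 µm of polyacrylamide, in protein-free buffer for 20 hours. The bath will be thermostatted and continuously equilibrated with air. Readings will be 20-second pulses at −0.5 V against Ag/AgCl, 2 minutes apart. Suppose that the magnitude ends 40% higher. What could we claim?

Best answer: Readers will first wonder whether the bath gained oxygen, but equilibration with air at fixed temperature rules that out.

The harder issue is that time in the bath and exposure to measurement increase together. Whenever probing a material can modify it, a regularly sampled record cannot distinguish what age did from what probing did.

Your gel will have had both 20 hours of soaking and 600 pulses. Under a different hydrogel, thick pHEMA, platinum electrodes on your schedule gain roughly 65% a day, yet only about 3% when read hourly. Intermediates of oxygen reduction might be altering that polymer. Polyacrylamide may or may not respond likewise, but if it does, you would credit soaking with your potentiostat's work.

You could claim only that sensitivity rose under this protocol. Frequent pulsing can raise the current even when oxygen has time to replenish, so vary the pulse count while holding soaking time fixed. Give at least three sensors the 2-minute schedule and three others hourly pulses, in the same bath for all 20 hours. A soaking effect should appear about equally in both groups. A pulsing effect should be far smaller in the hourly group. In that case, divide your tolerable percentage error by the percentage gain per pulse, and take no more than that many readings in the soaking experiment.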